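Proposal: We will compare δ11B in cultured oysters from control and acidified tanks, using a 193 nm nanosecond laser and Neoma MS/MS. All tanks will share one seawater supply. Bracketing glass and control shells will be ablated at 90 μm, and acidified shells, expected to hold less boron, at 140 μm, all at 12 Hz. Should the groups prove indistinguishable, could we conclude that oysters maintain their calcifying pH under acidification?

Review: Readers will ask whether the waters differ in boron isotope composition, but the shared supply answers that.

My concern is that only one group is measured in the same way as the reference. Normalisation removes the bias common to reference and specimen, and leaves whatever arises from treating them differently. When that difference follows the experimental groups, it can create a treatment effect or conceal one.

Here the acidified shells get about 2.4 times the beam area of the glass. On this instrument, carbonate δ11B rises when the sample beam exceeds the standard's, although experience with older spectrometers and plasma-loading theory would suggest a fall. The cause is unsettled, with coarser particles one possibility. Since lower calcifying pH lowers δ11B, the artefact works against the response being sought. A null result could credit the oysters with regulation that they do not possess.

Please use one diameter for both groups and the glass, within 10 μm, with the same fluence, repetition rate and mode. Select it on the lowest-boron shell, aiming for about 40 mV of 11B on 10^11 Ω amplifiers. Beams of 50–80 μm at 4.5 J/cm² and 12 Hz are known to be accurate. Do not substitute a published correction, since the slope varies with material, or adjust diameters to equalise ablated mass. If the acidified shells really need 140 μm, run everything at 140 μm and verify accuracy there with carbonate secondary standards.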